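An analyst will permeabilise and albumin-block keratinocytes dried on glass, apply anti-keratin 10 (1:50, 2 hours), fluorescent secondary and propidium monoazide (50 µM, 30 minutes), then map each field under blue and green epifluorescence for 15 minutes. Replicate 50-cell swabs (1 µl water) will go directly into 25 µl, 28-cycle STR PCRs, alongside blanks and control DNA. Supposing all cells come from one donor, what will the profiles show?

Consider what the DNA in one of these cells experiences. Drying and permeabilisation remove its membrane protection, although it should largely survive the antibody incubations. Propidium monoazide then has 30 minutes to enter and intercalate, just as it would in a dead cell in viability PCR.

During mapping, blue light converts the dye's azide into a reactive nitrene, which attaches covalently to the DNA. Both 50 µM dye and 15 minutes of illumination are comparable to conditions used deliberately to suppress amplification, and an objective delivers intense light. The cell remains visible, but by the time you swab it, much of its DNA can no longer be copied. Washing or dilution won't reverse that.

You also have little template to spare. Fifty nucleated cells contain roughly 330 pg before swabbing losses, and keratin 10-positive cells that have cornified will contain less. That amount could otherwise give a useful profile at 28 cycles, but even a tenfold loss leaves only about five cells' worth.

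I would expect blank or sparse partial profiles, with longer loci lost first and any surviving short loci showing imbalance and allele dropout. Replicates may disagree or look falsely homozygous despite having one donor. The blanks should be clean and untreated control DNA should type normally, so neither will reveal the cause. Replace propidium monoazide with a non-covalent stain such as DAPI, keep illumination brief, and confirm recovery using identically processed cells with and without the original dye.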